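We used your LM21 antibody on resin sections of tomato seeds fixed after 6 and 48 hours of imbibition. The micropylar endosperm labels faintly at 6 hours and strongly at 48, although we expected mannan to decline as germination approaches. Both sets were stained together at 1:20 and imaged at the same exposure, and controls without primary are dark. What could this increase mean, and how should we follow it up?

My best bet is that the mannan has become more accessible. LM21 reports exposed epitope, so wall loosening or removal of galactose side chains could brighten labelling even while total mannan falls. Pectin is also known to mask mannan.

Pretreat adjacent sections from both times with 0.1 M sodium carbonate, then pectate lyase (about 10 µg/ml in CAPS with calcium, pH 10), for two hours each. Separately, try alpha-galactosidase. If the 6 hour sections catch up, masking is the likely explanation. Include buffer controls and a mannanase digest, which should remove genuine labelling.

If the difference persists, check the 6 hour blocks for poor infiltration, then measure mannose in hydrolysed walls from dissected caps before proposing new synthesis. Use several seeds per time, scoring germinated ones separately.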